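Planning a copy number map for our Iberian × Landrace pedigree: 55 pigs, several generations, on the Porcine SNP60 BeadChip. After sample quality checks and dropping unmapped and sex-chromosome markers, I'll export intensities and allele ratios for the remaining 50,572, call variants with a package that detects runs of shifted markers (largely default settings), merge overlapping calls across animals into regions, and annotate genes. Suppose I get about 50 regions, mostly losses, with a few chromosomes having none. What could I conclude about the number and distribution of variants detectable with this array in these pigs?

The array measures intensity and allele balance at markers roughly 45–50 kb apart, so it mainly sees large variants. Software then decides which noisy runs count as real. Many candidates span only a few markers and sit near that decision threshold.

Would another caller give me much the same map? It would if nearly all the signals were long and strong, but I have no reason to assume that. Hidden Markov and segmentation methods, or different settings of one method, can return counts that differ severalfold on the same data, with only partial overlap. Merging across animals won't fix this, since one false call can create a region.

So about 50 regions describes what this package found at these settings. It doesn't establish how many variants the array can detect in these pigs. The excess of losses is partly expected because going from two copies to one shifts the signal more than going from two to three. Empty chromosomes say little too: scattering 50 regions over 18 unequal autosomes would leave roughly two empty by chance, and another caller might find regions on them.

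I'll run two more callers based on different methods, vary the thresholds, and report both the combined and consensus sets. I'll also check parent-to-offspring transmission and test a sample by qPCR, including regions found by only one caller. Until then, the count, distribution and gene list are provisional.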